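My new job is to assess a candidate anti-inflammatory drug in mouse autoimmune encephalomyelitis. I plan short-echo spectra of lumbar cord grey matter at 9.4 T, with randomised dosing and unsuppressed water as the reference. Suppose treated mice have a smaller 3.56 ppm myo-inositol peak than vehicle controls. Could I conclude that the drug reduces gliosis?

Shifting creatine is the usual worry, but I am referencing to water. What bothers me more is that one position carries the whole identification. Anything else sitting there will have its changes booked to my target. Plant engineers get a false gain in taxadiene this way, when an added enzyme raises a leaf compound that elutes almost with it.

For me, the other compound is glycine, which appears to dominate this peak in lumbar grey matter. The disease-related rise is more plausibly glycine, so a drug effect could be too. I might claim less gliosis with the glia unchanged.

I will therefore fit both metabolites from the first scan, out to 4.2 ppm, and attribute a fall to myo-inositol only if its 4.06 ppm resonance follows. If its Cramér-Rao bounds are mostly above 15%, I will write "undetermined". Any conclusion about gliosis will wait for astrocyte and microglial staining.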